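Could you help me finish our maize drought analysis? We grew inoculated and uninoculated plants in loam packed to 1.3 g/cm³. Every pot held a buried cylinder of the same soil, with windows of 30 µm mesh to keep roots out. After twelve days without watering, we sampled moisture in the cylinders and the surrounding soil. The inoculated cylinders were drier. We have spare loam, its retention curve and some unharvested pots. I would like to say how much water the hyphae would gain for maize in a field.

First find out how dry those cylinders would have become without mesh. Even well-packed loam can lose hydraulic contact with mesh as it dries, probably through shrinkage. Your controls may therefore hold stranded water, and the fungus may only restore flow that field soil allows anyway.

1. Pack replicate fungus-free cores, 5 cm tall, to 1.3 g/cm³. Lay your mesh horizontally at mid-height in half of them.
2. Saturate them and install tensiometers 1.25 cm above and below mid-height. Allow evaporation from the top, log potentials and weigh twice daily.
3. Compare the cores over the moisture range your maize experienced. A larger potential difference with mesh at similar flux reveals a barrier. Calculate conductivity as K = q/(Δh/Δz − 1), where q is half the evaporated volume per area and time, Δh is lower minus upper matric head in centimeters, and Δz is 2.5 cm. Your retention curve alone could miss this. If mesh makes no difference throughout, skip the correction.
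4. Convert each pot's outside moisture to potential, since inoculated pots may be drier overall. Treat this as the upper reading, look up the lower readings with and without mesh, and convert both to water contents. Flag anything beyond the tensiometers' range.
5. Make the deciding comparison, allowing for replicate scatter and differences in distance and drying rate. Controls should match the mesh prediction. If inoculated cylinders match the no-mesh prediction, bridging is explanation enough. Only further drying suggests an additional benefit.
6. Take intact cores from unharvested pots of both treatments, remove any mesh, and measure retention and conductivity. Compare at equal water content and at equal potential, because the answers can differ. Mesh can conceal benefits from altered soil structure, so your raw difference is not a strict ceiling.

The supporting evidence is narrow, and bridging is inferred. Until you have tested your loam, describe the difference as specific to these pots.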